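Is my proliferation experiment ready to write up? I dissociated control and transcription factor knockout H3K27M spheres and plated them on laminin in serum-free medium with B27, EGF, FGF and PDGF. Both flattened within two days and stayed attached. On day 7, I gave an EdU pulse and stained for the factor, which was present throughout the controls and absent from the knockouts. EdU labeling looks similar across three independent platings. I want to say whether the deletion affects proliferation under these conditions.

Go ahead with the day 7 analysis. For each plating, divide EdU-positive nuclei by total nuclei in randomly chosen fields, using the same threshold for both genotypes. Calculate the knockout-minus-control difference, and present its mean and confidence interval with the three platings as your replicates.

Flattened, similar-looking cultures can mislead when serum is being used to challenge stemness. Under that pressure, attached controls can lose the factor, and the decisive difference may emerge only when spheres return around the fourth or fifth week. That situation calls for prolonged culture and separate harvests of floating and attached cells.

Your cells have remained in serum-free medium with their growth factors. They spread because laminin gives them a surface to grip, and your stain confirms that the controls still make the protein. You are comparing cells that have the factor with cells that lack it, and there is no serum die-off to wait out. If the interval is narrow and close to zero, conclude that the deletion has little effect on the proportion of cells in S phase in stem medium.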